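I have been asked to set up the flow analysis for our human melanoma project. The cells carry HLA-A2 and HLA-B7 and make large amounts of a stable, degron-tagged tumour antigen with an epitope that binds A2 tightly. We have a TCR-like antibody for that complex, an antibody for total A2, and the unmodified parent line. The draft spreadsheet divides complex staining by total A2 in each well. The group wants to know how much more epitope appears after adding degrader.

Both stains come from molecules that needed a suitable peptide to leave the endoplasmic reticulum efficiently and stay stable. Such peptides appear to be limiting, so destroying hours' worth of stored antigen could put extra A2 on the surface. My denominator may therefore be part of the response. If it rises, dividing by it shrinks the induction by that same factor.

I'll remove the ratio and report total A2 separately. For the complex, I'll subtract the fluorescence of stained parental cells, then calculate the degrader-dependent percentage as 100 × (1 − untreated/treated).

Specificity needs its own controls. I'll stain B7, after checking that it doesn't bind the epitope, and give degrader or vehicle to tagged, untagged and parental cells. If only A2 rises, and only with degradable antigen, that supports increased peptide supply. A parental rise means an antigen-independent drug effect.

I'll sample from 30 minutes to a day, including two hours, and follow antigen loss too. The evidence for rising totals comes from one mouse macrophage line, so ours may stay flat. I need to measure it.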